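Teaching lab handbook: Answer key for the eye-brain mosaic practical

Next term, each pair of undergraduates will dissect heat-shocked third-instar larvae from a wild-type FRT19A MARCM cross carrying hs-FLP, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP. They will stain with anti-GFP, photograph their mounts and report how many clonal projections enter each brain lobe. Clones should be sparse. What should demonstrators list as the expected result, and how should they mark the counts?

Green fibers in these mounts arise both from clones and from Bolwig's nerve, the larval optic nerve, which stains despite Tub-Gal80. List both as expected.

1. Require pictures showing the disc, stalk and lobe together, so that each fiber's origin is visible.
2. Have students identify the nerve first. It comes from the mouth-hook region and crosses into the stalk without any disc cell bodies.
3. Have them exclude it, since it adds one false projection per lobe.
4. Accept mounts with a green nerve, which does not signify general Gal80 failure.
5. Award credit only for axons followed to green cell bodies in the disc, as these are the clonal ones.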